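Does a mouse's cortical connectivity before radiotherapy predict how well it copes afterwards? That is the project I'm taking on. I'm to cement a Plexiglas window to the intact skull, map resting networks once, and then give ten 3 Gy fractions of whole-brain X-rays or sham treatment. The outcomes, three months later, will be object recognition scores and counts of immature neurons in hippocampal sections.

Plexiglas, dental cement and this radiation course make me pause, because that is the combination in which a window can lose optical quality. The effect is known only informally, but it would matter if I were comparing images from before and after treatment. I could then confuse a changed window with a changed cortex, and I would want to test irradiated windows against sham ones first.

So which of my measurements pass through the window? Only the connectivity map does, and it will be finished before the first fraction. Object recognition is scored in an arena, and the neurons are counted in cut tissue. Later clouding cannot alter a map I've already saved or blur either outcome.

I therefore need no window pilot, and implanting later would remove the very predictor I'm meant to study. I'll implant, allow recovery and acclimation, map, and randomize age-matched mice as planned. With outcomes scored blind, I'll test whether baseline connectivity predicts them differently in irradiated and sham animals.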